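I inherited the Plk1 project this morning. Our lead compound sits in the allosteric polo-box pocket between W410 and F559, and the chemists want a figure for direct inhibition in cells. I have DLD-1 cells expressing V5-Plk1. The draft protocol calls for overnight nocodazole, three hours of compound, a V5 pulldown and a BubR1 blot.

The readout needs changing first. BubR1 relies on Cdk1 priming, and Plk1 helps keep Cdk1 active. That probably explains why a third to over half of its recovery can disappear without competition, even during arrest.

I'll use self-primed PBIP1, with an antibody and gel that reveal its slow, phosphorylated form. After subtracting background, I'll divide that band by precipitated V5-Plk1. The treated value over the vehicle value is F, and apparent inhibition is 1 − F.

For this pocket, F559D should provide a resistant bait, once I confirm in vitro that it binds phosphopeptide and withstands our lead. Its F should stay near 1. Otherwise I can estimate direct inhibition as 1 − F(wild type)/F(resistant), an untested correction that assumes equal, multiplicative indirect effects.

The mutant can keep priming PBIP1 itself, so I must still inspect both PBIP1 forms in wild-type inputs. If the upper one weakens, I'll cut the time or dose.

Support for all this is narrow and other labs' findings vary. Probing the mutant pulldown for BubR1 will show whether the problem arises in DLD-1.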